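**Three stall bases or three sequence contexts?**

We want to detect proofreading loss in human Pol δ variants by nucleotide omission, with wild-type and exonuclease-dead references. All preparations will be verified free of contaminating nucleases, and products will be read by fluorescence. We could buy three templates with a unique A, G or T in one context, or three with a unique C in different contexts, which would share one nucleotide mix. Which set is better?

**Best answer**

Stray nuclease is the first thing most people would ask about, but your purity check deals with it.

The second set varies the surroundings while holding the kind of error fixed. If a proofreader tolerates that kind of error, several agreeing tests can all miss its loss for the same reason.

There are grounds to suspect C in particular. Without dGTP, the related human Pol ε can bypass C about equally with or without a working exonuclease, and changing the flanks helps only slightly. It mainly inserts A, which may avoid excision. Findings differ across labs, and Pol δ need not behave alike. If it does, though, three contexts would give you three false reassurances about a defective variant.

Buy the A, G and T set, and omit dTTP, dCTP and dATP respectively. Begin with activity-matched enzymes, 200 µM of each remaining nucleotide and DNA in several-hundredfold excess. Those conditions come from Pol ε, so pilot your two references first, adding one C template to check whether the problem carries over. Keep the templates on which dead Pol δ clearly bypasses more than wild type.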